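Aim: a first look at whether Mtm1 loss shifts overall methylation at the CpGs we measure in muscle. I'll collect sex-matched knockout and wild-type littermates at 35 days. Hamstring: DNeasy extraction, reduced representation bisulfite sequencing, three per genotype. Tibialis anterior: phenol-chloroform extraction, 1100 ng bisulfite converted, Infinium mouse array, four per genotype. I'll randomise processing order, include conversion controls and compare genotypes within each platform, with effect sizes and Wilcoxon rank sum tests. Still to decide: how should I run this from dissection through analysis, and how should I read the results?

Bisulfite converts unmethylated cytosine to uracil while sparing methylated cytosine. Reduced representation sequencing reads this mainly in CpG-rich MspI fragments, and the array reads it at fixed probes. Could that selection create a genotype difference? Both genotypes are compared at the same sites, and the aim covers only measured CpGs, so it does not undermine this comparison.

Mtm1 is X-linked, so use hemizygous males and wild-type brothers. Dissect the same muscle regions at a consistent time of day, snap-freeze, and store at −80°C. Extract in random order, quantify fluorometrically, and balance genotypes across conversion batches, libraries and chips. Aim for at least 99% conversion in the sequencing controls and passing array controls.

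For sequencing, trim adapters and end-repair bases, align, and keep CpGs with at least tenfold coverage in all six mice. For the array, correct background and dye bias, and drop failed probes from all samples. Calculate one mean methylation value per mouse, plot every animal, and report the genotype difference in percentage points.

With three per group, the smallest exact two-sided Wilcoxon p value is 0.10, so read hamstring by effect size. With four per group, complete separation gives 0.029.

A shift in the same direction in both datasets supports altered overall methylation at the measured CpGs in knockout muscle. Disagreement could reflect muscle or platform, and overlapping groups would mean no large shift was detected, leaving small or local changes possible.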